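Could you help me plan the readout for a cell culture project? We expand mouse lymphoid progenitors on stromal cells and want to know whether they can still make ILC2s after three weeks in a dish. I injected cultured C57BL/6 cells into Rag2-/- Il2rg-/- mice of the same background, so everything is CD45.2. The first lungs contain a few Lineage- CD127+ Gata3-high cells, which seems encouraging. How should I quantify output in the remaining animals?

Add ST2 and CD25 to your panel, and stain uninjected, identically conditioned hosts alongside. This strain can retain immature lung cells that pass your current gate but lack both markers, and CD45.2 cannot separate them from yours. The evidence is limited and some labs see none, so measure your colony's background.

Count only ST2+ CD25+ cells, checking that this gate is essentially empty without transfer and well populated after wild-type marrow. Counts clearly above background support ILC2 production by your cultures. Cells lacking those markers remain inconclusive until you establish their origin.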